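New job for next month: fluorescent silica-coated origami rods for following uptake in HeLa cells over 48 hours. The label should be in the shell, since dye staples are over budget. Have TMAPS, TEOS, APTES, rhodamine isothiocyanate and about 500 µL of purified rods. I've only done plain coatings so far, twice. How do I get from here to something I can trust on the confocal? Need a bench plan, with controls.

I'd couple the rhodamine to APTES, add a trace to your usual coating, and finish with plain TEOS to bury the dye. Pilot in 25 µL reactions, saving at least half your rods.

Dissolve 1 mg of dye in 500 µL of anhydrous ethanol or DMSO, add 2 µL of APTES (roughly a fivefold excess), and mix overnight, dry and dark. Prime with TMAPS as usual, then add 80% of your TEOS premixed with conjugate at 0.1, 0.3 or 1 mol% dye. Add the remaining TEOS a few hours later. Run a reaction without origami too, because dyed silica can nucleate alone and looks just like rods on a confocal.

Wash on 100 kDa filters until the filtrate stops fluorescing, or dialyse if rods stick. Pick the brightest condition giving single rods by TEM and, if they enter a gel, rhodamine migrating with the DNA. The washed origami-free sample should be nearly dark. Otherwise, reduce the silane.

If all the rods are dim, TEOS may be outpacing the bulkier dye silane. Coat with plain TEOS, purify, then rotate for three days with conjugate alone at a higher dose. This may not help with every dye, so compare brightness and leakage against the premixed version.

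Before using cells, incubate rods for 48 hours at 37 °C in complete medium and in pH 4.5 buffer. Filter and measure released fluorescence, using free dye to check recovery. Thin silica can dissolve in medium, so thicken the cap if more than about 10% escapes.

Seed HeLa sparsely on glass-bottom dishes, start around 0.5 to 1 nM rods, and image at 2, 6, 24 and 48 hours with 561 nm excitation and fixed settings. Include untreated cells, matched free dye, the origami-free preparation, a one-hour 4 °C incubation for surface binding, and a viability check. Take live z-stacks with a membrane stain and a green or far-red lysosome marker, checking bleed-through with single stains.

Expect puncta that gather near the nucleus. Diffuse or mitochondrial signal suggests free dye. Remember that the label follows the silica, so it cannot prove the origami is intact.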